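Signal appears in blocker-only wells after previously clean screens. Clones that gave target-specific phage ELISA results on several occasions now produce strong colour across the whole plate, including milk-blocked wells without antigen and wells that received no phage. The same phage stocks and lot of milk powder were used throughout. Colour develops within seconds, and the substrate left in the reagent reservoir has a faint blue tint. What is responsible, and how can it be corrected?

Your TMB is almost certainly contaminated, most likely with HRP conjugate from a reused reservoir or pipette. It should be colourless, and blue in the reservoir means it is reacting before reaching the plate. Bleach, metal residues or light exposure are less likely causes.

Pour some stock TMB into a clean tube and discard the bottle if it is blue or turns blue. Otherwise, repeat with a new disposable reservoir and filter tips, including no-phage and no-conjugate wells. Keep substrate equipment separate, protect TMB from light and never return leftovers to the bottle.

If clean TMB still colours the no-phage wells, check the conjugate dilution and washing. If no-conjugate wells also turn blue, replace the buffers and flush the washer. Your clones are very probably fine.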